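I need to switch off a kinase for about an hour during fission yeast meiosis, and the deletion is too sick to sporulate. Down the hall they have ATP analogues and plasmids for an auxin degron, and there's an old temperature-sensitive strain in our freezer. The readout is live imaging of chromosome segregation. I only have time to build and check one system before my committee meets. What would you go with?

Go with an analogue-sensitive allele. Inhibition usually takes minutes and can be reversed by washing, which suits a one-hour window. A degron needs time for depletion and resynthesis, while the 34 to 36°C needed for most temperature-sensitive alleles disrupts fission yeast meiosis itself.

First check whether someone has published an allele you can request. Otherwise, find the gatekeeper by alignment and change it to glycine or alanine at the native locus. Make both in parallel, directly in your imaging strain, since alanine often preserves more activity. An h90 background with tagged histone and tubulin makes mating and staging easy.

The key check is that the mutant behaves normally without drug, so compare sporulation, spore viability and segregation with wild type. Then spot cells on 1-NM-PP1, 3-MB-PP1 or 3-BrB-PP1 at roughly 1, 5 and 25 µM, looking for the lowest dose that mimics the deletion while sparing wild type. Confirm that dose in meiotic cells, ideally by loss of a substrate's phosphorylation or localisation. Make sure your neighbours have these cell-permeable inhibitors, because the bulky ATP analogues used for substrate labelling won't enter cells.

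For imaging, mate cells on SPA overnight at 25 to 28°C, then stick zygotes to a soybean lectin-coated glass dish in nitrogen-free EMM. An agar pad makes drug exchange awkward, and PDMS can absorb the inhibitor. Image every three to five minutes, add drug just before the stage you care about, and wash out with several changes of prewarmed medium. Include the mutant with DMSO and wild type with inhibitor under the same illumination.

If both substitutions cripple the kinase, a second-site suppressor can restore activity, but costs another round of construction. I'd favour the degron only if your kinase is already known to tolerate gatekeeper changes poorly. Meanwhile, streak out the temperature-sensitive strain, since a defect at 32°C beside a matched wild type could give you preliminary data for the committee.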